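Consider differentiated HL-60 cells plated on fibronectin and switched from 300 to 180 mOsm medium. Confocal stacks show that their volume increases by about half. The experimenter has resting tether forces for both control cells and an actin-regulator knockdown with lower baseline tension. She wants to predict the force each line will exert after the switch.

These neutrophil-like cells are heavily folded, with roughly 100% spare area. Their swelling requires only about 30%, since 1.5^(2/3) ≈ 1.3. Treating them as stretched balloons therefore misleads, because folds can apparently open at almost constant tension. Predict an after-to-before force ratio near 1.0 in both lines, including the slacker one.

Laboratories disagree on this response, so test it with repeated tethers on individual cells, alongside an isotonic sham. See whether the confidence interval excludes a meaningful increase. Neither enlargement nor improved behavior in the knockdown would establish that tension rose.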